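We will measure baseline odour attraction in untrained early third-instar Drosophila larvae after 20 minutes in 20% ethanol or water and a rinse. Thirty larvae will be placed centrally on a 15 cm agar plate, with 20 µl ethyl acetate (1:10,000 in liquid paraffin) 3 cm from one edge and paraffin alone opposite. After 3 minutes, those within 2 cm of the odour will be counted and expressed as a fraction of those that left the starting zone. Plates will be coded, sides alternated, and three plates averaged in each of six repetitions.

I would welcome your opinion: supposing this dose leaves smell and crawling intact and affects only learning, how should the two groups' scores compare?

Let's start with what a larva has to do to be counted. It must detect ethyl acetate, crawl up the gradient and stay nearby. These larvae are untrained, so none of that requires a learned association. Dividing by the number that left the start also limits the influence of any that simply sit still.

Could we miss slower ethanol-treated larvae that catch up before the count? The odour is 4.5 cm from the centre, so the scoring zone begins about 2.5 cm away. At roughly 0.5 to 1 mm per second, a direct trip takes 25 to 50 seconds, and a wandering one considerably longer. Three minutes could therefore hide a small delay, though a substantial defect should still lower the count. But we are supposing that smell and crawling are intact, so we have no delay to hide. Counts at one and two minutes would only matter if we wanted to establish that assumption more finely.

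We should therefore expect essentially the same scores in both groups, each showing attraction well above chance, with only ordinary scatter between plates. An effect confined to learning would appear only after training.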